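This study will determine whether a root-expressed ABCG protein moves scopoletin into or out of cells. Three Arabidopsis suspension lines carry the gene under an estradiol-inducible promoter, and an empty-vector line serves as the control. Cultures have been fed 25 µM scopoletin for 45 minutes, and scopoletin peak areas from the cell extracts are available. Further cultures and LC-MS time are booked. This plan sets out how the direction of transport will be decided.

Scopoletin is a substrate that Arabidopsis cells readily glucosylate and store as scopolin, so the existing peak areas may represent a small share of what the cells contain. An exporter can deplete stored glycosides while raising the free compound, and so appear to import. All three lines would share that error. The existing data will therefore be reported without a direction.

**Primary outcome.** Direction will be judged from the retained fraction, C/(C + M), where C and M are the moles per incubation of scopoletin plus all its conjugates in cells and medium, respectively.

**Analytes.** Fed and unfed control cultures will be compared by LC-MS to establish derivatives and endogenous background. The search will include additions of 162.053 Da per hexose and possible isomers. Conjugates will be omitted only if metabolism proves negligible.

**Sampling and measurement.** All lines, including the control, will be adjusted to one density and receive the same estradiol treatment. After feeding, cultures will be filtered and both fractions frozen immediately. Cells will be extracted in acidified methanol. Extracts and media will be quantified against scopoletin and scopolin standards.

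**Quality control.** Recovery will be calculated as (C + M)/amount added. Differences between lines will be investigated before interpretation, because uneven loss can imitate transport.

**Decision rule.** Reduced retention with more compound in the medium, relative to the control, will support net export. Increased retention with less in the medium will support import. A changed ratio of free to conjugated scopoletin at constant retention will be read as suggesting altered metabolism or compartmentation.

**Supporting evidence.** Enrichment in purified plasma membranes over microsomes will be compared with that of H⁺-ATPase, with a lower value suggesting an internal pool. If silenced plants become available, export predicts less coumarin in their exudates and more conjugate in their roots.

**Scope.** No claim will be made about whether scopoletin or scopolin is the transported form, which requires a cell-free system such as liposomes containing purified protein.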